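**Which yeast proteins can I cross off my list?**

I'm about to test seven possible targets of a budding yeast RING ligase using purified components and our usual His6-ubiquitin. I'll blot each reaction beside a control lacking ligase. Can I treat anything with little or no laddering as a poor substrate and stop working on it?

**Best answer:** Test them with untagged ubiquitin first. The kinesin MCAK is a good SCF-Fbxw5 substrate, yet it looks feeble with His6-ubiquitin and reacts much faster with untagged. Whether your yeast enzyme behaves similarly is an open question, but your rule would discard such a target. Keep your controls and probe for each target itself. To check your stock, compare equal concentrations of both forms on the weak targets and a strong one, with one E2 and matched times before saturation. Accept clear ligase-dependent positives from either form, and cross nothing off until you have tried untagged.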